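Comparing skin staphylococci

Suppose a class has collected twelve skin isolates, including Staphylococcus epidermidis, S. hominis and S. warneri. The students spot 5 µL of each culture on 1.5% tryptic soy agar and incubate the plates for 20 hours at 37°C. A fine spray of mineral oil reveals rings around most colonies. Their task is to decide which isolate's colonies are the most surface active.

The natural first move is to choose the widest ring. Width also reflects mobility, however, and poorly soluble phenol-soluble modulins appear to linger near their source. How often this reverses a ranking is unknown, so test all twelve a second way.

Scrape an unsprayed duplicate colony into 500 µL of water and vortex for 10 seconds. Pipette 20 µL onto Parafilm and measure its diameter after one minute, including water and 1% SDS controls. The broadest drop identifies the most active extract, without requiring movement through agar. Record ring width alongside it as surface reach.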